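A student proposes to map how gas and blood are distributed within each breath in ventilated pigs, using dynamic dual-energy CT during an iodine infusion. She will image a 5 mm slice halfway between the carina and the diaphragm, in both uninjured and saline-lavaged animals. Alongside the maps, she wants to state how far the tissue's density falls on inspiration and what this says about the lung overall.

Question 1. Why might subtracting her two end-phase images misjudge the tissue's change?

Answer. The images share a position in the scanner, but they need not share tissue. On contrast-enhanced dynamic CT, pig lung at this level becomes denser in the cranial direction, at about 3 HU per millimetre. As inspiration pushes lung caudally, denser tissue probably replaces some of what was there and partly cancels the fall. For a shift of a few millimetres, the effect would be in the region of 5–15 HU.

Question 2. How can she find out whether this applies to her animals?

Answer. She has to measure it, because the outcome varies from one lab to another. In a few pigs, she should capture her slice and the 5 mm slice on each side simultaneously while ventilation continues. She should use her normal infusion and lung outlines, then compare the three mean densities for each breath phase, with uninjured and lavaged animals analysed separately. A recognisable vessel fork will show whether tissue really shifts caudally.

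If it does, greater density cranially suggests an understated fall, similar densities suggest little motion bias, and lower density cranially means that the fall may be overstated. A density profile does not give the direction of bias in blood volume, so she should inspect the iodine maps across the slices too.

Question 3. What should she report?

Answer. She should give the fall as observed. Correcting it with the product of slope and displacement is tempting, but that has yet to be shown to work. Nor should she extend it to the entire lung. Such a slice follows whole-lung values closely overall, yet its fall is appreciably smaller than that between whole-lung breath holds, and comparing neighbouring slices does not test that agreement.

She should therefore present maps and density changes as fixed-plane measurements, adding that the density fall is probably conservative only if she confirms denser cranial lung and caudal motion.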